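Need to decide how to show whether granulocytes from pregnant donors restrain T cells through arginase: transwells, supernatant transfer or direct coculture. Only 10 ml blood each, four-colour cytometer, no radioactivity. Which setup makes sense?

I'd use direct coculture with and without an arginase inhibitor. It needs few cells and detects suppression even if arginase release requires contact, which transwells and supernatants would miss. The evidence for arginase comes from the rescue.

Process blood within two hours, alongside nonpregnant controls. Expect roughly 15 to 40 million granulocytes from 10 ml. Whole blood magnetic negative selection is preferable because Ficoll leaves the low-density granulocytes, which increase in pregnancy, among the PBMCs. If those are your particular interest, enrich them from that layer with CD15 or CD66b beads and plan fewer conditions.

Use frozen T cells from one healthy donor throughout. Plate 50,000 CFSE-labelled cells per well with granulocytes at 0.5, 1 and 2 per T cell, in triplicate. Stimulate with plate-bound anti-CD3 and soluble anti-CD28, starting at 1 microgram/ml each. Avoid activation beads, since granulocytes interfere with them and mimic suppression. On day four, read CFSE, CD4, CD8 and viability, and compare division index.

The medium matters, because standard RPMI contains about 1 mM arginine and can hide the effect. Use arginine-free RPMI with dialysed serum and add back 100 to 150 micromolar, checking beforehand that your T cells grow well in it.

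At each ratio, compare vehicle, nor-NOHA at about 300 to 500 micromolar, and 1 to 2 mM extra arginine. Run the same treatments on T cells alone, plus unstimulated cells and recombinant arginase as a positive control. Rescue by both treatments makes a good case, and lower arginine in saved culture medium strengthens it. If neither rescues, try catalase to test for peroxide.

Add transwells later if you need to know whether contact is required. Supernatant transfer is better if donors arrive unpredictably and you need to batch samples, though a negative result would be inconclusive. If you use it, pilot 48 and 72 hours of conditioning at about 2.5 million cells/ml, since arginine depletion takes days and earlier neutrophil medium can stimulate T cells instead.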